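A depth profile of freshly cast microchannels invites the conclusion that fabrication has succeeded. In a water-softening polymer composite, however, much of that depth can disappear during soaking and heat sealing. Inspection ahead of the harshest stage overestimates what the finished article can do.

**Worked case.**

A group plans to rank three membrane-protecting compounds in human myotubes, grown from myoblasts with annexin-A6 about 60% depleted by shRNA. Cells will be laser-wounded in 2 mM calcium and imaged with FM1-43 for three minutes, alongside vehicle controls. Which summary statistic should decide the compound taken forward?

Any statistic from these recordings describes an unfinished process and omits subsequent collapse. The trace is the freshly cast channel, and the surviving cell is the sealed device. A compound that merely slows leakage could be credited with rescue.

Moreover, partial depletion can leave roughly half the traces unclassifiable, probably because residual protein is uneven. Laboratories differ on this, so a pilot should check whether traces predict fate.

Rank on the fraction of wounded cells lost at one hour. Introduce the shRNA about eight hours into differentiation, since earlier depletion may prevent fusion. Map about 100 targets per condition on gridded glass, across five experiments, and count every missing cell as an outcome. Confirm that unwounded neighbours remain, and use a viability dye in case a compound simply keeps dead cells attached.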